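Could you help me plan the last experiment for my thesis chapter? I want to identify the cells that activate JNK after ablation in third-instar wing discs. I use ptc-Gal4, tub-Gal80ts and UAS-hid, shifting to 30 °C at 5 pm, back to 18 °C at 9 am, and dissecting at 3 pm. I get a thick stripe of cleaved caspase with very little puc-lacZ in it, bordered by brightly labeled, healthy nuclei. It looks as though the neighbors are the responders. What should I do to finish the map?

Your images record the reporter protein left in each cell at fixation. That protein builds up hours after caspase activation, then is depleted as cells get far into apoptosis, probably through the death process itself. Your 16 h pulse plus recovery could give this picture even if the dying cells had activated JNK strongly. I would change the schedule before collecting more replicates.

1. Cross in UAS-GFP. It lasts through recovery and will show where the driver was active.

2. Grow the larvae at 18 °C, transfer them to 30 °C at 8 am, bring them back at 2 pm, and dissect at 8 pm. This is the essential change. You will probably kill fewer cells, but you should see puc-lacZ in dying cells as well as survivors.

3. Fix another group at 2 pm, and take larvae lacking hid through the full schedule. Expect caspase with hardly any reporter induction in the early group, which is why you cannot skip recovery. The larvae without hid provide your baseline.

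4. Let the staining guide the next round. Should the reporter still be at baseline despite active caspase, prolong recovery first. Should you again find massive death with only survivors labeled, trim the pulse before deciding that dying cells lack JNK activity.

5. Score each cell separately for GFP, caspase and lacZ. Your healthy neighbors may turn out to lie inside the ptc domain and to have survived their own Hid. Their labeling would then be no proof of a signal from dying cells.

6. If you confirm the map with another reporter, driver or tissue, try recoveries of 0, 6, 12 and 24 h.

Treat these hours as a first guess based on limited imaging. It is unclear how much depends on pulse length, cooling or total elapsed time, and a phospho-JNK antibody may need different timing. State the schedule beside every map in your chapter.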